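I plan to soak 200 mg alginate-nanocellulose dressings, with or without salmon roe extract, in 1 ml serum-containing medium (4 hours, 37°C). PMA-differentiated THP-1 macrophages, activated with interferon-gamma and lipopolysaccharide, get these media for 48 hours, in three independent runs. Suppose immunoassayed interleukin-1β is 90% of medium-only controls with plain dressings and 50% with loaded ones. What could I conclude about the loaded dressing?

Loaded dressings give 50/90, or about 56%, of the plain-dressing signal. A hydrated 200 mg dressing adds at most roughly 0.2 ml of water to 1 ml of medium and may exchange calcium or bind serum proteins. The plain dressing shares these effects, and together they lower the signal by only 10%. Small solutes cross a millimetre of gel in roughly an hour and proteins in several, so four hours should allow substantial, though incomplete, release.

Cell death is the main alternative. It would have to remove roughly 45% of the secreting cells, and do so early, because much of the interleukin-1β accumulates during the first day. Later death would subtract little, and lytic death tends to release stored cytokine and its precursor. Rapid killing on that scale by a roe extract in serum is the less likely explanation, although the dose is unspecified and a live-cell count at harvest is needed to exclude it.

The supported conclusion is that medium conditioned by the loaded dressing lowers interleukin-1β by about 44% relative to the plain dressing, or 50% relative to medium alone. This most likely reflects anti-inflammatory activity of released extract in this model, but does not establish a per-cell mechanism or benefit in wounds.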